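A one-hour choice test can miss avoidance that is clear over a full day. When juvenile common toads choose between clean sand and sand freshly sprayed with pesticide at the full field rate, they avoid some formulations, typically spending about a quarter of their time or less on the treated side over 24 hours. Yet for those same products, first-hour occupancy is roughly half, even after 15 minutes of acclimatization. Tracking intensively for an hour can therefore make an avoided product look neutral. A confidence interval from that hour puts no limit on later avoidance.

The cause is unsettled. Toads may need longer to acclimatize and sample both sides; anecdotally, some don't move in the first hour. Alternatively, time of day may matter, since a daytime hour misses the night. A full day covers both possibilities.

Record for about 24 hours, using infrared in the dark. To save effort, score less often and keep the duration. One position every 15 or 60 minutes gives group mean occupancy within about one percentage point of continuous tracking, although borderline effects can lose significance.

Run untreated arenas first to check for side bias. A workable layout is a 20 cm arena with a 2.5 cm boundary strip excluded from scoring. For each animal, calculate occupancy as 100 × treated time / (treated time + clean time). Compare these values with 50% using a Wilcoxon signed-rank test, controlling the false discovery rate across products.

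Before relying on a shorter window with any amphibian, record a 24-hour pilot with a product you expect to be avoided, and compare each animal's occupancy in that window with its full-day value. Similar avoidance in both supports the short window for that product and setup; otherwise, keep the full day.

Longer observation doesn't always reveal avoidance. Some formulations show none over a day, and avoidance is not detected at 10% of the field rate. Individuals vary widely, however, so even a group typically spending only a third of the day on the treated side can miss significance. Follow up such trends, trying more animals first.

Whether a few hours, or one hour at night, would suffice isn't established, nor is whether the pattern holds in other species or on natural soil.

If a short test finds nothing, report only that no avoidance was detected in that window. Unless that window is all you care about, repeat the test over a full day before judging whether the product is avoided.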